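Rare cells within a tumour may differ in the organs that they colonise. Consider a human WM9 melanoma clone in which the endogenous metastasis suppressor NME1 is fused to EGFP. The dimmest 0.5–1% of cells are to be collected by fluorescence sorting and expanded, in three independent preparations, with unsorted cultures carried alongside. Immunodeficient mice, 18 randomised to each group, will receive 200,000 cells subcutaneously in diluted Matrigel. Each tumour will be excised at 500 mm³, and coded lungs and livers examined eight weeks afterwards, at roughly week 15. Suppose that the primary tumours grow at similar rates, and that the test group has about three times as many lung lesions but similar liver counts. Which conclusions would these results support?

Cells sorted for dimness could regain NME1 during expansion or the months in the mouse. If that erased the distinction between the groups, however, their lung counts would converge, so it cannot explain away a threefold excess. It only leaves open whether NME1 was still low when the cells spread, which you can examine in the inocula and excised tumours.

Collecting so few cells also imposes a bottleneck that the unsorted cultures escape. A chance aggressive variant might dominate one preparation, but is unlikely to dominate all three, and brief sorting stress should fade during expansion. Similar growth and excision at a fixed volume make tumour burden or time available for seeding poor explanations too.

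The results would support the conclusion that this clone contains a rare subpopulation, identified by low NME1-EGFP, whose descendants metastasise more effectively to lung without growing faster at the primary site. With no matching increase in liver, the advantage appears organ-selective, provided liver lesions are numerous and distinct enough to reveal a difference. The results would not identify the metastatic step involved or show that low NME1 is the cause. Restoring NME1 in the sorted cells would test the latter.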